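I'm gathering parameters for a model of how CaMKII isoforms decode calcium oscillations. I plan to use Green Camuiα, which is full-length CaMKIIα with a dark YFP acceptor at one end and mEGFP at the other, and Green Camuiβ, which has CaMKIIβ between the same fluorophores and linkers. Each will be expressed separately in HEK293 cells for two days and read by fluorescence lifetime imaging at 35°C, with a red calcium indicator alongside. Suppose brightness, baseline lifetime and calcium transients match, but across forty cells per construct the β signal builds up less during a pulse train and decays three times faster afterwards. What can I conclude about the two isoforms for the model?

The two sensors share fluorophores and linkers, and brightness, baseline lifetime and calcium transients match. That makes unequal expression or stimulation a poor explanation, and forty cells each should comfortably resolve a threefold difference. Endogenous CaMKII in HEK293 cells should be too scarce to dominate either sensor, while bleed-through from the red indicator should affect both alike. I would accept that the signals really differ.

The model, however, needs kinase kinetics, and Camui reports the separation and orientation of its two ends. Build-up and slow decay depend largely on autophosphorylation between neighbouring subunits, at T286 in α and T287 in β. Faster decay would itself reduce build-up, so these may be a single observation.

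Native β could be dephosphorylated faster, or its actin binding could alter its behaviour. Yet β binds calmodulin more tightly than α, which would tend to favour integration. Weak accumulation with fast decay is also just what I would expect from a sensor that binds calmodulin but autophosphorylates poorly.

Identical tags do not exclude that, because they sit on different proteins. The longer variable linker of β changes how its kinase domains lie around the hub, so the same fusions might hinder assembly or phosphorylation in only one isoform. Its fluorophores might also return towards their resting arrangement while the kinase remains phosphorylated. A matched baseline describes only the resting state and cannot settle either risk.

I would conclude that Camuiβ's conformational signal integrates less and resets faster in these cells, but I would not yet give native β a threefold faster deactivation rate. The one check I would make is a phospho-T286/T287 immunoblot time course through the same stimulus and recovery at 35°C, comparing each sensor with its untagged kinase. The rates belong in the model as isoform properties only if the untagged pair reproduces the difference and each sensor's lifetime tracks its phosphorylation. I am confident about the difference between the sensors, but doubtful that it transfers unchanged to the native enzymes.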